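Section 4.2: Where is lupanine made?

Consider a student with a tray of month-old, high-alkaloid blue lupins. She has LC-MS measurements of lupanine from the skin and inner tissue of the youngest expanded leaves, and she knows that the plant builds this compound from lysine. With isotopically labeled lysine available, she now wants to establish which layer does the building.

The labeled product in a tissue reflects what it made and imported, minus what it lost. Isolated lupin epidermis can lose nearly all its alkaloids in a few hours, which hides its synthesis. Therefore, supply the lysine through the petiole of an intact detached leaf, and separate the layers just before freezing. Harvest at 0, 6, 10, 18 and 24 hours, looking for an early lead in both the amount and the percentage of labeled lupanine. Quantify labeled lysine to test for unequal supply. Because rapid import can mimic synthesis, verify the site through biosynthetic gene expression.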